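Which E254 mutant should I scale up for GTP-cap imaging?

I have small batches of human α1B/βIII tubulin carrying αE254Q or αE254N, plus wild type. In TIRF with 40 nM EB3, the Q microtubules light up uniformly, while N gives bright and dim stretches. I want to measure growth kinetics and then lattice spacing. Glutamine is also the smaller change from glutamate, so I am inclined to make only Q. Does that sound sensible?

A microtubule repeats your substitution in every dimer, which probably magnifies even a tiny perturbation. Pure Q curves, grows and nucleates too fast, and shows about half the best mimic's expansion.

Scale up both, and begin at 20% Q with 80% N. A little Q removes the patchiness, whereas exceeding 30% restores curved growth. Holding total tubulin constant, vary the ratio until plus ends elongate as fast as wild type. Because you tuned speed, validate on other properties, namely nucleation, persistence length and protofilament count. No high-resolution native cap structure exists for a direct comparison.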